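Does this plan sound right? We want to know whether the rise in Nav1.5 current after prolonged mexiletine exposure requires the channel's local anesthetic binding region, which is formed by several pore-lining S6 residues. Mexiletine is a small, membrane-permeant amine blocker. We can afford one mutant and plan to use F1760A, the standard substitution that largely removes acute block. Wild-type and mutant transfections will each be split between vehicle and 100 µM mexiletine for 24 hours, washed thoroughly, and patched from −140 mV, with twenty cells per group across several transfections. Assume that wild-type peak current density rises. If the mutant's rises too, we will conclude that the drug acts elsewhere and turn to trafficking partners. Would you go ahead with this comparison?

The inference needs F1760A to leave the region essentially empty during the incubation, so I'd like to estimate occupancy there. Losing acute block usually means losing use-dependent block during brief pulses from a negative potential. Your cells will instead spend a day unclamped, and typical transfection hosts rest around −20 to −50 mV, where Nav1.5 is mostly inactivated. Channels in the ER probably see little voltage either, and a permeant amine can reach them.

From general knowledge of this drug, inactivated channels bind it with a dissociation constant of roughly 10 µM. At 100 µM, wild type would be about 90% occupied. Suppose the mutation weakens binding tenfold, which would look impressive in an acute assay. The mutant is still half occupied, and even a thirtyfold loss leaves it a quarter occupied. The other S6 contacts remain, and if binding stabilises channels as they fold, partial occupancy over 24 hours could accumulate into a sizeable rise. Those figures are illustrative, but they show how both constructs could respond through the very region you would be dismissing.

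Could the recording mislead you as well? Leftover drug would hide an increase, but thorough washing and holding at −140 mV should largely deal with that and with shifts in availability. Different baseline expression is handled by each construct's own vehicle group. Twenty cells across several transfections is reasonable for a substantial effect, and more cells would not resolve the ambiguity about binding.

So I wouldn't go ahead with F1760A alone. I'm fairly sure a rise would be inconclusive, though I can't say that it will occur. Spend your one construct on F1760A combined with Y1767A, which I know as the other main aromatic contact. Before the long incubations, confirm that it gives measurable current and test block by 100 µM mexiletine after sustained depolarisation, using a brief recovery gap before the test pulse. Turn to trafficking partners only if that block is essentially gone and the chronic rise persists.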